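Transferring traceable helper T cells into mice lets immunologists follow a response to immunization. Large transfers can raise the proportion bearing a gut-homing receptor on day three, for reasons unknown. By day five the excess has gone, so a check made then finds no bias.

Natural killer cells in mixed blood cultures offer a stronger warning. Low oxygen lowers their interferon response on day three but appears to raise it by day seven, probably because controls lose output as they divide. In each case, waiting changes the answer.

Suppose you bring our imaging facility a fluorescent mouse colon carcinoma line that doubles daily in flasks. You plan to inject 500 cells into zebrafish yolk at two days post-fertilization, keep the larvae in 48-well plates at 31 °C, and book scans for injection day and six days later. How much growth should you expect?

Your second scan corresponds to those late immune samples: it records whatever is left once the early response has passed. If the graft expands and is then partly cleared, you will underestimate growth or see only shrinkage. Mouse melanoma can follow that course, gaining roughly 70% before dropping at five to six days post-fertilization, probably through host rejection. For your line, this is just a possibility.

We therefore cannot promise a number. Yolk burden may increase, stay level or decrease, however well cells grow elsewhere, and laboratories report conflicting outcomes. Please book daily scans for a pilot comparing yolk with perivitelline injection at one temperature. Measure area times mean intensity across all deposits, and confirm that it tracks injected cell number. If the curve turns over, report its rise and fall separately. Otherwise, divide the last value by the first.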